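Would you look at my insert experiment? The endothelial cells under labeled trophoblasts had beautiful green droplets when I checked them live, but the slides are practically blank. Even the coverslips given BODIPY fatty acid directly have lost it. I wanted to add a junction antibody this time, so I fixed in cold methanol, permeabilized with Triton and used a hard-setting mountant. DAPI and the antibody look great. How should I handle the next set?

Switch to paraformaldehyde and leave out the methanol, which almost certainly extracted your droplets and their label. Triton and hard-setting mountant can add to the damage. The blank direct-label controls point to processing, so your transfer probably worked.

Fix in 4% methanol-free paraformaldehyde in PBS for 15 minutes at room temperature. Block in 1% BSA with 0.05% saponin for 30 minutes, and keep saponin in both antibody steps because its effect is reversible. If your antibody recognizes an extracellular epitope, as some VE-cadherin and CD31 antibodies do, skip detergent entirely. Use a far-red secondary, since concentrated BODIPY can also emit red. Mount in a non-hardening aqueous medium, or simply image in PBS, ideally within a day. Keep everything dark and wet.

Before using more inserts, run a few directly labeled coverslips and image them live, after fixation, after staining and after mounting. That shows where any loss occurs and whether the antibody tolerates paraformaldehyde.

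If junction staining is weak, shorten fixation to ten minutes or try another clone. If the antibody needs methanol, image the droplets first in a gridded dish, then fix, stain and revisit the same fields. The existing slides can't be rescued for lipid, so take live images of the next set as insurance.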